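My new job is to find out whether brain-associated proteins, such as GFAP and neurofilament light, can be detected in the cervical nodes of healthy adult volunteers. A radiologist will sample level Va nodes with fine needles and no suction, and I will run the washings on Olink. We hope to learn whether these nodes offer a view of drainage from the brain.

These proteins also circulate, so I am tempted to avoid blood by using only the earliest, cleanest-looking washing. That would sacrifice my best sample. With this sampling and assay, the first wash of a second pass gives stronger, more uniform profiles across donors, and simple blood pickup is too little to explain them.

I will request two ultrasound-guided passes into the same node, changing the 23G needle between them. Each needle's four 1 mL washes in ice-cold PBS stay separate through a 5-minute spin at 400 g and supernatant storage at −80°C.

My worry about circulation needs its own control, which is the same type of needle filled completely from the volunteer's fingertip and washed identically. If GFAP is no higher in the aspirate, I cannot assign it to the node. If it appears only in the aspirate, that would fit drainage without proving it, and undiluted blood might still contain it. I should also expect looser donor agreement for faint targets. I will book assay space for each volunteer's first wash from pass two and their fingertip control.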